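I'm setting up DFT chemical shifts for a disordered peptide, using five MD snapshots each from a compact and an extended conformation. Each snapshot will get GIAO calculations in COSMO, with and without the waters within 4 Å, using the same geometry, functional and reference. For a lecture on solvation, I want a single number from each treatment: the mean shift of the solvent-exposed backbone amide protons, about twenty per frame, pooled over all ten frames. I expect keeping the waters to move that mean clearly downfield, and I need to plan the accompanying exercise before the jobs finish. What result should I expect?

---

The comparison turns on what the explicit waters add that COSMO lacks. A continuum polarizes the NH bond, but it captures little of the deshielding caused by an actual hydrogen bond. An exposed amide proton will usually have a water oxygen about 2 Å away, so your 4 Å shell includes the partner that matters. That points downfield.

Could sampling hide the change? Individual shifts are very sensitive to hydrogen bond length and angle, and five snapshots per conformation would be too few for converged residue values. But you are pooling about two hundred paired differences, mostly of the same sign. Even allowing for correlation between frames, the uncertainty should be well below the effect.

The compact conformation might dilute it, since amides already bonded to a peptide carbonyl gain little from added water. Selecting exposed protons largely removes that problem, and any stragglers would shrink the difference without reversing it. Reference error cancels between your treatments, as does much of the functional error. The force field's hydrogen bond distances and the extra basis functions on water could alter the magnitude, but are very unlikely to change the direction.

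So I would plan the exercise around the result you expect. I am very confident that the mean will move clearly downfield with the waters retained, and my rougher estimate of the size is 1 to 2 ppm. You can go ahead and ask the students why a dielectric alone misses so much of a hydrogen bond's effect.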